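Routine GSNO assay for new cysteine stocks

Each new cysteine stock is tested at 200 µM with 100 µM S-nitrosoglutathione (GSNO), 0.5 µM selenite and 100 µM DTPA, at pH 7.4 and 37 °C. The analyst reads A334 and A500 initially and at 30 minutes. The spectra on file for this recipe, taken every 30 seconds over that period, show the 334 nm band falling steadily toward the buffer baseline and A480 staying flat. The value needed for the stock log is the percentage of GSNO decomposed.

Use the ordinary endpoint calculation. It fails when selenite and thiol generate absorbing secondary products, typically at about 10 µM selenite or above, which push A334 back up and disguise a finished reaction. The filed spectra show neither a rebound nor growth at 480 nm, so the final reading in this recipe reflects the GSNO that remains.

1. Warm the buffer containing DTPA to 37 °C and zero the instrument on it. Temperature affects the rate, and DTPA binds trace metals that would otherwise decompose GSNO.

2. Add GSNO and record A_start = A334 − A500. Expect about 0.09 in a 1 cm cuvette. A very different value suggests a dilution error or degraded GSNO.

3. Add selenite, then cysteine, and start the timer as you mix. Keep both volumes small so that dilution is not counted as decomposition.

4. Prepare a second cuvette without selenite. It should show only minor loss, which confirms that the new stock causes little decomposition by itself.

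5. Hold both cuvettes covered at 37 °C, because light also breaks down GSNO.

6. At 30 minutes, check for bubbles and record A_end = A334 − A500. The subtraction removes uniform baseline shifts, which matter with such a small signal.

7. Calculate percent decomposition as 100 × (A_start − A_end)/A_start. Since the curve only descends, the last reading is also the lowest, and searching for an earlier minimum would add nothing.

8. Log the percentage with the incubation time, stock identifier and control value, so that stocks are compared on equal terms.

This procedure covers the stated recipe. If you raise the selenite, change the thiol or its concentration, or extend the incubation, record a new series of spectra first, because the filed ones will no longer apply.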